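When does a weak signal say more about the method than the specimen? Calcium released inside a slender cell can travel sluggishly if a pipette remains attached to deliver its light-sensitive carrier. The likely reason is that incoming carrier soaks up the calcium being followed.

Zebrafish embryos anaesthetised during gentle warming fail to light up a particular heat shock reporter, probably because it responds to muscle activity, which the drug prevents. In each case, something introduced to allow observation interferes with the biology.

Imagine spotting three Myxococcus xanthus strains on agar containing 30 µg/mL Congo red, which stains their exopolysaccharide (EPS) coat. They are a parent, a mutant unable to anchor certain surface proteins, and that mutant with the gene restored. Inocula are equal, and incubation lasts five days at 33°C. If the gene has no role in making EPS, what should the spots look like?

Here too, a measuring aid has access to living cells and could hinder them. The dye corresponds to the carrier or anaesthetic, and growth is what it may obstruct. Although three matching spots are possible, the mutant's could be thin and pale, and the restored strain's normal, mimicking a true EPS defect.

The reason is that commonplace doses of Congo red can inhibit mutants with a faulty envelope, and repairing the gene repairs resistance. With evidence from only one mutant, each new case needs testing. Compare colony counts with and without dye, and stain separately with calcofluor white and trypan blue. A mutant that is merely sensitive should survive worse than its parent on Congo red but stain normally with the other two.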